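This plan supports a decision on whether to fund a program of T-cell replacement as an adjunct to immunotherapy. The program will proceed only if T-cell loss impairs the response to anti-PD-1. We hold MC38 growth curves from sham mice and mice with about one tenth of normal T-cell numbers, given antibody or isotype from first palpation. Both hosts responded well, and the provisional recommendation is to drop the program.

Each growth curve arises from a contest between tumor growth and the T cells available to oppose it. A barely palpable MC38 tumor demands so little that a depleted host can still respond. The existing curves therefore cannot settle the funding question.

The decision will wait for three steps.

1. Compare anti-PD-1 with isotype in both hosts across starting sizes, including 100–200 mm³. Larger tumors respond in some laboratories and resist in others, so antibody alone may prove sufficient here.
2. If no size distinguishes the hosts, randomize at 100–150 mm³ and give all arms 12 Gy locally plus 4 mg/kg intraperitoneal cisplatin. Give antibody or isotype at 10 mg/kg two, five and eight days later. Antigen release probably makes T-cell expansion limiting, so shams can benefit while depleted mice do not.
3. Fit log volume in a mixed model, test host × treatment × time, and report all settings.

Support for step 2 is thin, so a pilot must confirm that shams benefit. A deficit found there would justify testing replacement specifically for blockade after chemoradiotherapy.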